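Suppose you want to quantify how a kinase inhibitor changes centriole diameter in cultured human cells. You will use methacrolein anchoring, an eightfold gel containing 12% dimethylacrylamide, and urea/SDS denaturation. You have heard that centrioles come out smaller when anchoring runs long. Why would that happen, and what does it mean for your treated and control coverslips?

Why does long anchoring reduce the size? The cause is unsettled. Overfixed proteins and extra local crosslinking of the gel are both possibilities.

Could it resemble a drug effect? Yes, if timing differs between coverslips. In some human cells, expansion peaks at 7–10 minutes, and centrioles are about 15% smaller by 20 minutes and a third smaller by 3 hours.

What should you do? Anchor both groups before gelation for 8 minutes in 0.1% methacrolein at 37 °C. Because denaturation also affects size, confirm that control distal acetylated-tubulin rings scale to about 193 nm, then compare the groups.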